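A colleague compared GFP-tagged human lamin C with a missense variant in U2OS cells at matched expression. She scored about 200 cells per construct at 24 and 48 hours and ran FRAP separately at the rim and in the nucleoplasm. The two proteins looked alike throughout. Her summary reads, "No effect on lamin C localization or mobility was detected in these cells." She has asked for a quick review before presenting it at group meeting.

A hurried verdict that membrane anchoring had hidden a defect would be wrong here, and would send her off to make controls that cannot be built. That concern arises with lamins that end in a CaaX motif and are farnesylated. Their lipid anchor can hold a poorly assembling mutant at the rim and limit its recovery, making both readouts falsely reassuring. For those proteins, wild type and mutant should each be tested with farnesylation intact and blocked.

Her protein is lamin C. Although it comes from the same gene as lamin A, it has no CaaX motif and is never farnesylated. There is no anchor to remove, and the direct comparison with wild type is the right design.

The ordinary checks are in place, since she matched expression, allowed time for nuclear accumulation and compared like compartments. Endogenous lamins could still support a weak variant, so a claim about polymerization itself would need purified protein. Her sentence claims only localization and mobility in these cells, and she can present it as written.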